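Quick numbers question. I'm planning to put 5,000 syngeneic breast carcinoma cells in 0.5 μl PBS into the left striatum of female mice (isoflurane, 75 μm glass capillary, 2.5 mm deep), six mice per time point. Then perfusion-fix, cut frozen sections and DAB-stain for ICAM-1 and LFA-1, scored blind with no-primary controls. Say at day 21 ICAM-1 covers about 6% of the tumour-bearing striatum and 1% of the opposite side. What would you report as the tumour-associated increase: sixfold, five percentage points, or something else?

I'd report an increase of about five percentage points and give both values: "ICAM-1 covered 6% of the tumour-bearing striatum versus 1% contralaterally at day 21." Calculate the difference within each mouse, then give the mean and 95% confidence interval across the six animals.

Sixfold is arithmetically right and fine as a secondary description, but it rests on a small denominator that is sensitive to your DAB threshold. If the opposite side read 0.5% or 1.5%, the ratio would swing from twelvefold to fourfold, while the difference would only move from 5.5 to 4.5 points.

Since only one side gets punctured, I did consider whether part of that difference belongs to the injection. To matter, the injury would have to keep a sizeable area of striatum inflamed for three weeks. A 75 μm capillary delivering 0.5 μl makes a very small wound, and the adhesion molecule response to it peaks within the first few days and should have largely subsided by day 21. As a rough check, a millimetre of track occupies under 0.1 mm² of a striatal section of about 4 mm². That is around 2% even if it stained solidly, and only in the few sections that contain it. Patchy residual staining averaged through the striatum would contribute far less, so it is reasonable to call the five-point increase tumour-associated.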